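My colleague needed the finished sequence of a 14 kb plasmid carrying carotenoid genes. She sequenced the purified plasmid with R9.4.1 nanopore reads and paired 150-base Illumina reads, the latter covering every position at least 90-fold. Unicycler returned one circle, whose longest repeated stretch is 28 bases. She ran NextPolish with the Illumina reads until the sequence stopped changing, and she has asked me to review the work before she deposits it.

Her approach is sound, and she can go ahead after the ordinary checks.

Short-read polishing can fall short on a hybrid assembly of a whole bacterial chromosome. The likely reason is that ribosomal operons and insertion sequences occur in copies too long for short reads to place, so errors inside them persist. There it pays to run medaka before NextPolish, accepting many temporary homopolymer errors in exchange for repairs that need long reads.

Here the longest repeat is 28 bases. A 150-base read crosses it with plenty of unique sequence on either side, and no position lacks coverage. The Illumina data can therefore correct the entire molecule. Medaka would have no inaccessible sites to repair, and NextPolish would merely have to remove whatever errors it introduced.

She should complete the job as usual.

1. Map the Illumina pairs to the final sequence, and confirm that depth and mapping quality stay high throughout. A dip at the two ends is expected when a circle is written as a line.
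2. Rotate the sequence so that the original join lies in the middle, remap the reads, and run NextPolish once more. This gives the join the same scrutiny as every other position.
3. Look through the pileup for positions where many reads support another base or an indel. With unique mapping, a well-supported second allele may indicate a mixed plasmid preparation.
4. Align the nanopore reads to confirm the overall structure and that reads cross the join. Where they disagree with clean Illumina reads about a homopolymer's length, keep the Illumina call.
5. Annotate the plasmid, check that the expected genes are intact, and deposit the sequence with both read sets and the software versions.

If these checks are clean, no further polishing is needed.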